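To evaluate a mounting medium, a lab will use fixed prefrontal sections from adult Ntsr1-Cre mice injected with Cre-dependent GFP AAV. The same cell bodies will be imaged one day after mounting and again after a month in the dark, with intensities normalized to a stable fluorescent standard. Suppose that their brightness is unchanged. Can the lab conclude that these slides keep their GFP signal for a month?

Model answer: Drift in the microscope could disguise fading, but the standard corrects for it.

The design also uses a driver outside the areas where it was characterized, which can change the cells it marks. Prefrontal Ntsr1-Cre results are indeed inconsistent across labs, ranging from sparse layer 5a cells projecting to accumbens to mainly layer 6 cells projecting to thalamus. Anyone making an anatomical claim should check the founder line, the layers and both targets.

That uncertainty can only mislead when the conclusion depends on cell identity. Here each cell is compared with itself, and serves simply as a container of fixed GFP. Whichever layer it occupies, the lab can conclude that the slides hold their signal for a month.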